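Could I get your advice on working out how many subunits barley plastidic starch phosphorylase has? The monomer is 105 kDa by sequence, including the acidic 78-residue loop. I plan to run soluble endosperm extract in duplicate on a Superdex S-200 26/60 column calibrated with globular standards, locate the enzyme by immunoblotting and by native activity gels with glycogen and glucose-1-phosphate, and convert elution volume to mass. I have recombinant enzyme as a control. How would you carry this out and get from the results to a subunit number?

Gel filtration measures hydrodynamic radius, so dividing apparent mass by 105 kDa only works if the enzyme is as compact as the standards. An acidic 78-residue insertion is likely to be disordered and expanded. Although it weighs only about 9 kDa, it could occupy roughly the space of a 30 to 50 kDa folded protein, on every subunit. Apparent mass scales approximately with radius cubed, so a radius just 15% larger makes a 210 kDa dimer look like a trimer, and 26% larger makes it look like a tetramer. Protruding loops on an already elongated phosphorylase dimer could well reach that range. Your recombinant control has the same loop and would share the error.

Binding to glucans or other proteins in the extract could also cause early elution. Here the control does help, since co-elution with purified enzyme would argue against a sizeable complex.

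I would run clarified extract and recombinant enzyme separately in the same cold buffer, with about 150 mM salt and protease inhibitors, loading no more than about 5 ml. Locate the peak by blot and activity, checking that the subunit is intact and that the activity matches the plastidic isoform. Calculate Kav as (Ve − V0)/(Vt − V0), and calibrate against the standards' Stokes radii. Then measure the recombinant enzyme's mass independently of shape, using SEC with multi-angle light scattering or sedimentation equilibrium. Alternatively, combine its Stokes radius with a sucrose-gradient sedimentation coefficient, where mass in daltons is approximately 4,205 × S × radius in nm. Divide that mass by 105 kDa, and apply the result to the native enzyme if the two co-elute.

I expect a dimer of about 210 kDa, as is usual for this family, eluting as though it were roughly 300 to 400 kDa. The column alone would probably give you too many subunits.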